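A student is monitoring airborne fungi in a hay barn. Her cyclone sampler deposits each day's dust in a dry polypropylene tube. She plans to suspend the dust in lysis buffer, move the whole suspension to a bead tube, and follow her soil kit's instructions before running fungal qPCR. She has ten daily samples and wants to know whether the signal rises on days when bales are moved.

**When does separating spores from their collector endanger the result?**

The danger arises with adhesive film. An acetone or ethanol soak, followed by extraction of the evaporated residue, can leave nothing that amplifies. Such film should itself be bead-beaten, provided its glue holds together.

**Does that concern apply in the barn?**

It does not. Her cyclone collects loose dust in a plain tube, so there is no glue to escape and no solvent to evaporate.

**How should she proceed?**

She should suspend, transfer and extract as planned, with routine blanks, then compare copies per volume of air.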